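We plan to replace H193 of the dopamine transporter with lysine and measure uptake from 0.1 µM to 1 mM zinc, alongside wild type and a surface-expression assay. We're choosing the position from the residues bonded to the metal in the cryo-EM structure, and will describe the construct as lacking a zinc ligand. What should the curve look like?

You are interpreting a swap that adds a charge, and added charges can influence a site from outside it. That misleads when the resulting shift is used to prop up a merely predicted contact. At D206, lysine can weaken inhibition although alanine doesn't, and the residue probably isn't a ligand. Labs' findings there are mixed, so such assignments need checking against a structure.

Yours already comes from one. H193 is seen coordinating zinc, so your description doesn't depend on the lysine effect.

Expect the high-affinity phase to be largely lost, leaving low-affinity inhibition at the top of your range. Given adequate expression and uptake, fit the curves as usual and describe the mutant as planned.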